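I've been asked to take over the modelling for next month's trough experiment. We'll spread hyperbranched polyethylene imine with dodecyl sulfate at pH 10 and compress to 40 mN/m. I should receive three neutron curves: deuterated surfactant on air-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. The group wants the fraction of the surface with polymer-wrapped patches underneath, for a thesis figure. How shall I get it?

Normally I'd fit one structure to everything, but that would impose patches on a curve that doesn't support them. In these films, deuterated surfactant on D2O resolves none, while the other two jointly give around 40% coverage.

Extra parameters can disguise a bad model, so I'll first compare shared coverage with freeing each curve in turn, down to zero. If freeing clearly helps, I'll retry sharing with other sensible polymer profiles and proton exchange fractions. Any shared model that fits about as well wins.

Failing that, I'll keep thicknesses and the monolayer, bound polymer included, common throughout, with equimolar chains and headgroups. The volume fractions of patches and underlying polymer get tied across the other two curves, and both can vanish for deuterated surfactant on D2O. That curve then tells me nothing about coverage.

I can't yet say whether deuteration changes the film or that curve misses the patches. Claiming a real change needs a matching, reproducible ellipsometry shift between repeat films of each composition at 40 mN/m. Until then, I'll caption a zero "no structures resolved."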